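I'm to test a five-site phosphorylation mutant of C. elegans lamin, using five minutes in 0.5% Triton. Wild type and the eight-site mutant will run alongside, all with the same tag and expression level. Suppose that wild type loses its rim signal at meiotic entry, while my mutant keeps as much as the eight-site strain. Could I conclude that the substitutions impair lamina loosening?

This is a partial mutant judged by one strong treatment, which gives me pause. Tests that are satisfied by a little activity make damaged systems look whole. Lamin missing just two sites washes out normally, probably because enough phosphorylation remains, even though its rim-to-interior ratio in unextracted gonads hardly drops.

But that error runs in one direction. It produces normal-looking mutants, and the result I'm supposing is plainly abnormal. Spare activity can't explain lamin staying put while wild type is stripped beside it. Strong resistance is just what extraction detects well.

So yes, I could conclude that the substitutions impair loosening as measured by detergent sensitivity. I'll run the standard assay, calculate meiotic rim signal as a percentage of mitotic signal for each gonad, and report it beside both controls.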